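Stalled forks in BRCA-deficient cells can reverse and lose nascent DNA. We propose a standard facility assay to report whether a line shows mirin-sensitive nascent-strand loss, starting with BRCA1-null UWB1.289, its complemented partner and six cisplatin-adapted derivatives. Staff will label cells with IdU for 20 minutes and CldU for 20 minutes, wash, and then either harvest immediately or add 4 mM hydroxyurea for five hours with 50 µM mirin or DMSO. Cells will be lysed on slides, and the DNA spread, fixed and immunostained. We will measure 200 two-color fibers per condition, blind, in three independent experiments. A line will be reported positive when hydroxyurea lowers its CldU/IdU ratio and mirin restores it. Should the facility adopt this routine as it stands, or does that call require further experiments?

A useful assay needs the expected loss to be large enough to see without routinely erasing the second label. At a typical fork speed of 1 to 1.5 kb per minute, each pulse labels 20 to 30 kb. Typical degradation at unprotected forks, around 2 kb per hour, would remove about 10 kb and lower the ratio from 1 to between 0.5 and 0.7. Forks that lose all their CldU drop out of the two-color count, which understates severe loss, but that requires 4 to 6 kb per hour. To conceal a positive line, loss would have to be nearly all or nothing, and the parental line and its complemented partner will show whether the assay resolves the expected difference.

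Assuming a standard deviation of 0.4 among fiber ratios, 200 fibers give a standard error near 0.03, about a tenth of the expected change. That omits variation between days and spreads, which the three independent experiments capture.

The adapted lines may replicate at different speeds, but each fiber carries its own IdU reference and each line has its own immediate harvest. Hydroxyurea and mirin arrive after labeling, so neither can change synthesis during the pulses. Residual CldU incorporation as forks stall would lengthen the second tract, and so cannot create the required fall. Random breakage during spreading affects all arms and would not be expected to produce shortening that depends on hydroxyurea and disappears with mirin. A mirin-only arm would add little, because unstalled forks would travel far beyond the labeled DNA in five hours.

The remaining objections concern mechanism. Fibers do not show that forks reversed, and 50 µM mirin does not prove that MRE11 is the responsible nuclease. Nor would protection in a derivative establish why it resists cisplatin. Electron microscopy or genetic depletion could be needed for claims of that kind, but the report asserts only mirin-sensitive nascent-strand loss, which is what these three conditions measure.

The facility can adopt the routine as it stands, with high confidence. The stated call requires no further experiments.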